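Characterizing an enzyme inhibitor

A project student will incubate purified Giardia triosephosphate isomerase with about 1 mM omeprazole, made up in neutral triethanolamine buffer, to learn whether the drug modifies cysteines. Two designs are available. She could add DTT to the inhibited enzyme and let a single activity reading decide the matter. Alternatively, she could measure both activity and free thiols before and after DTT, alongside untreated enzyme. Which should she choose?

The single reading would wrongly exclude cysteines. Unacidified omeprazole does block this enzyme's thiols, yet DTT merely arrests the inactivation, probably because the adduct is not a disulfide.

Assay activity before and after 15 minutes in 5 mM DTT, accepting only a gain as reversal. At both times, spin and desalt a sample, then count thiols using 1 mM Ellman's reagent in 5% SDS. A persistent deficit against identically processed drug-free enzyme reveals the modification that activity alone would miss. She should choose the second design.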